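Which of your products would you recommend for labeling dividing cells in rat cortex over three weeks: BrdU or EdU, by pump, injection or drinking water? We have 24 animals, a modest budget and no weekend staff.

I would choose BrdU in the drinking water. It covers weekends, needs no surgery, and catches the slowly dividing cells of the cortex that brief pulses miss. EdU costs far more at rat doses and raises more toxicity concerns over three weeks.

Use 0.8 to 1 mg/ml in light-protected bottles, made fresh on Monday, Wednesday and Friday, with enough on Friday to last. At about 30 ml per rat daily, 24 rats will drink 12 to 15 g, so order about 25 g to allow for discarded water. Weigh bottles and animals at each change. If drinking drops, add about 1% sucrose for all groups. Start on a Monday so that you see any refusal early, confirm that routine weekend welfare checks are covered, and handle the water and bedding as hazardous.

The drawback is that individual intake varies. If your treatment affects drinking, inject BrdU intraperitoneally at 50 mg/kg each weekday, using 10 mg/ml in warm saline. That takes about 6 g for 300 g rats, but each dose labels for only about two hours, so you get a comparative sample of the dividing cells.

Four-week subcutaneous osmotic pumps are better if steady delivery is essential. However, they add 24 surgeries and considerable cost, and their small volume limits the dose, so pilot them first. Keep delivery systemic, since BrdU pumped into the ventricle seems to label mainly nearby cells and may miss much of the cortex. EdU is worth paying for if you need whole-tissue clearing or co-staining for acid-sensitive antigens.

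For detection, you will need an anti-BrdU antibody, preferably mouse monoclonal with a rat-adsorbed secondary. Treat sections with 2 N HCl for 30 minutes at 37°C, then neutralize in borate buffer. Expect mostly oligodendrocyte lineage cells, so include Olig2, with Iba1 for microglia.

Before committing all 24, give two spare rats the water for a week and stain the cortex, using the subventricular zone as your positive control.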